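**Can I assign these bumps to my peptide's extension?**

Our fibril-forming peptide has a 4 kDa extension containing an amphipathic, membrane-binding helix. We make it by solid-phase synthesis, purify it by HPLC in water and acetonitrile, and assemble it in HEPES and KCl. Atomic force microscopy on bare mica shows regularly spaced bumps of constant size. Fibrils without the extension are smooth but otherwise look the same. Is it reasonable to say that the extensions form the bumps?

Your peptide comes from solid-phase synthesis, and that makes the ordinary interpretation reasonable.

Bumps that depend on an amphipathic helix are ambiguous when the protein has been made in cells. There, the helix can pick up lipid and apparently hold it throughout purification. The cargo repeats with its binding sites and vanishes with the deletion, so each construct needs a lipid assay. Your material has met neither cell membranes nor detergent, and your assembly buffer supplies neither. You have no reason to add an extraction or a stripping wash.

Go ahead with the usual analysis. Scan both peptides at matched force, using independent assemblies and more than one tip. Measure bump spacing, height and volume. At roughly 1.2 nm³ per kDa, each extension contributes about 5 nm³. Allow for tip broadening, and remember that several neighboring extensions may make up one visible bump.

Then show the two fibril types side by side and attribute the bumps to the extensions, citing the deletion and the dimensions as your evidence.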